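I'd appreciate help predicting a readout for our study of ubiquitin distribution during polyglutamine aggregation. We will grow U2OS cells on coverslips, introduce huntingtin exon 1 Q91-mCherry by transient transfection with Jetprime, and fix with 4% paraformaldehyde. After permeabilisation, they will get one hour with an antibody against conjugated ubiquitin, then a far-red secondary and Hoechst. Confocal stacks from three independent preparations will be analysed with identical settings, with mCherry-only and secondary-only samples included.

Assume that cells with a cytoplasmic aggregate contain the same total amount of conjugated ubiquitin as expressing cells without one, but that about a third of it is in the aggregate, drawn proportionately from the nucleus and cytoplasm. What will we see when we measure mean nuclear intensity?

The antibody reports conjugated ubiquitin, so with fixed, unsaturated settings, background-subtracted far-red intensity scales roughly with its local concentration. If the total is unchanged and a third moves proportionately into a cytoplasmic aggregate, the nucleus keeps two thirds of its original share.

Acute overexpression could disturb ubiquitin pools, but your comparison cells are also transfected and expressing Q91, and with equal totals and the loss accounted for by the aggregate, it does not alter this prediction.

For nuclei of similar size, mean nuclear intensity will be about a third lower in aggregate-bearing cells than in expressing cells without one, alongside a bright far-red focus or ring at the mCherry aggregate.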